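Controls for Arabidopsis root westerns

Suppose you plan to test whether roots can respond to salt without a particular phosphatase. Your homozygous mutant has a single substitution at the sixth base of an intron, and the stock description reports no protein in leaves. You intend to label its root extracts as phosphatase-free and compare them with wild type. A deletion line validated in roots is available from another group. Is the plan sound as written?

The substitution sits in a splice donor, outside its two nearly invariant bases, and the only blank comes from leaves. In mice, such a mutant can show protein in fibroblasts despite appearing blank in macrophages. Many splice mutants are effectively null, so treat residual protein in your roots as a risk to test first.

1. Grow mutant, wild-type and deletion roots with and without salt, because the label must hold in the material you study.
2. Probe for total phosphatase with an antibody that binds outside any skipped exons, so that shortened products can be detected.
3. Run all three genotypes together, because the deletion distinguishes residual protein from background.
4. Include serial dilutions of wild type, because a blank means little without a detection limit.
5. Change antibodies if every genotype shows the band, since that suggests cross-reactivity.
6. If only wild type shows it, keep your mutant and report the limit. If the mutant has a band that the deletion lacks, the allele is leaky, so do the salt experiment with the deletion.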